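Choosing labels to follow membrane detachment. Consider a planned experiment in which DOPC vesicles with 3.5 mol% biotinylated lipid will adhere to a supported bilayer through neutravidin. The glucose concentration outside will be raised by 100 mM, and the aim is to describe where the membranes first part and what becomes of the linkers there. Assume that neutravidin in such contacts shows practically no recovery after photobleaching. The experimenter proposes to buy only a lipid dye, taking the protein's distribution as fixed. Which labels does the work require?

Both the lipid and the neutravidin must be labelled. Photobleaching reports whether linkers mix spontaneously, and a lack of mixing does not mean that they stay put when the membranes are forced apart. As blisters open, neutravidin shifts laterally into the membrane that remains adhered, even in crowded contacts. The linker image develops dark holes while its total intensity is conserved. A lipid dye alone would locate the blisters and miss this rearrangement.

The linker label must also be suitable for quantitative imaging, because it is the total intensity that distinguishes relocation from loss.

1. Choose two well-separated fluorophores, and put the more photostable one on neutravidin. Set the exposure so that the contact can brighten without saturating the detector.

2. Prepare two chambers, each holding 400 μl of 300 mM glucose. One will receive no shock but will be imaged on the same schedule.

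3. Begin acquisition in both channels, then exchange 200 μl of the experimental bath for 500 mM glucose.

4. Identify blisters from the lipid signal and inspect the same positions in the linker channel. At this density they tend to be small and peripheral. If none appear, try a 150 mM shock or a lower linker density.

5. For each frame, subtract background and sum the linker intensity over the adhered area to obtain S(t). Obtain C(t) from the unshocked chamber in the same way.

6. Calculate the retained fraction, F(t) = [S(t)/S(0)] / [C(t)/C(0)], where time zero is just before the exchange.

7. Evaluate F while the blisters are first opening. At later times, supported contacts of this kind lose adhesion and linker signal near the blisters and rim.

If F falls, or linker signal persists within the blisters, investigate bond breakage or the extraction of lipid anchors. If the blisters are free of linker signal and F stays close to one, describe the event as detachment with lateral displacement of the linkers.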